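Count Candida yeast after one day in fluconazole and cyclosporin A, and you might declare the culture doomed. Yet by the third day it is growing again, though nobody has removed the drugs. We don't know why. What we can take away is that a population long under pressure may look very different from one newly challenged.

Now for a planning problem.

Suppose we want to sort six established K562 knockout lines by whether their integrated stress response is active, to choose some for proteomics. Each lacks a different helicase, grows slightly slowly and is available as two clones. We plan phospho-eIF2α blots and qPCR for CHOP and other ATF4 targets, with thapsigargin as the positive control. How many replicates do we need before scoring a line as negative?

Before choosing a number, notice that our control is newly challenged while our samples have lived with their defect for generations. Thapsigargin is the yeast on day one, and the knockouts are the yeast on day three. The mechanisms needn't match, but feedback may have damped these markers, and we would discard the very lines we want.

More replicates won't make that negative safe. Weak, lasting activation can leave all these markers apparently flat, and a splendid thapsigargin band says nothing about detecting it.

Spend the replicates on ATF4 translation, which can reveal such activation, although the evidence is slim. Put a red fluorescent protein behind ATF4's upstream open reading frames, with GFP on a second copy of the promoter. Measure red/GFP by flow cytometry in 5,000 or more cells per sample. Score a knockout positive when both clones exceed parental cells, and the excess shrinks both with the inhibitor ISRIB (500 nM, 24 hours) and with the gene restored. Start with four separate days as replicates, and let their scatter tell you whether to add more.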